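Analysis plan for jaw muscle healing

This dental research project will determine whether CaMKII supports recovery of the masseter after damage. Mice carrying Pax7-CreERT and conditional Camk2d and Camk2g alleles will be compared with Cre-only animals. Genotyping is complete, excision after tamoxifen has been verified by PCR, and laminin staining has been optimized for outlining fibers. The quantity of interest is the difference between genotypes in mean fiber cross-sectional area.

The primary endpoint will be measured 14 days after a second injury. CaMKII may survive in nondividing satellite cells for three months or longer after excision, so a first repair could understate its contribution.

Both groups will receive six consecutive daily tamoxifen doses, then weekly doses until a depleting cardiotoxin injury at week 8. Eight weeks of regeneration should dilute the protein and rebuild fibers from recombined cells.

At week 16, a separate cohort will provide baseline fiber areas, Pax7-positive counts, and myoblasts from the injured masseter. Reinjury of that muscle in the main cohort requires an immunoblot demonstrating protein loss relative to controls. Persistent signal will prompt checks for incomplete recombination and fibroblasts.

Whole-section means, one per mouse, will be compared with a 95% confidence interval and interpreted alongside baseline deficits. No stem-cell-specific claim will be made, as fibers will also carry the deletion.

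Supporting evidence is limited and comes from limb muscle. A masseter pilot will therefore check the timing and the provisional eight mice per group.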